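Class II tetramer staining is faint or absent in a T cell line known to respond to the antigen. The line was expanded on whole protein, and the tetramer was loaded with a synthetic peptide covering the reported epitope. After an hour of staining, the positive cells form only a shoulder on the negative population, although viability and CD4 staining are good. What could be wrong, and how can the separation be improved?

The likeliest problem is low TCR avidity for the tetramer, since CD4 cells often respond well to complexes that they bind too weakly to stain. I would optimize the staining first, then question the peptide.

1. The binding may need help. Pretreat with 50 nM dasatinib for 30 minutes at 37°C to limit TCR internalization, and keep it present during staining. Compare 5, 10 and 20 µg/ml of PE or APC tetramer for one to two hours at 37°C and at room temperature. Add surface antibodies afterwards on ice, omitting anti-CD3, which can interfere. An unconjugated antibody against the fluorochrome helps retain tetramer through the washes.

2. The line may recognize something else. Whole protein can expand cells against other epitopes or restricting molecules, leaving few that match your reagent. Compare peptide and protein by intracellular cytokine staining, using presenting cells that share only the tetramer's class II molecule if possible. If few cells respond to the peptide, enrich them with a round of peptide stimulation. If none do, map the response with overlapping peptides.

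3. The peptide may sit in the wrong register or lack flanking residues that the TCR needs. Suspect this if it stimulates well but staining stays poor. Try a version with four native residues before the core and three or four after it, or a tetramer with the register fixed. Some epitopes lose potency with only two residues ahead of the core, so compare the peptides in a stimulation titration before ordering a new tetramer.

4. Recent stimulation may have lowered surface TCR. Check CD3 in a separate tube, and stain 10 to 14 days after the last antigen exposure.

5. The tetramer may be poorly loaded or degraded. Test it on a known positive clone, or try a fresh batch.

The quickest discriminator is to run the peptide stimulation and dasatinib comparison on the same rested cells. Include an irrelevant peptide tetramer under each condition, and spin the reagents to remove aggregates. If a shoulder persists, try a dextramer, or identify the cells by CD154 after six hours with peptide and a blocking anti-CD40 antibody.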